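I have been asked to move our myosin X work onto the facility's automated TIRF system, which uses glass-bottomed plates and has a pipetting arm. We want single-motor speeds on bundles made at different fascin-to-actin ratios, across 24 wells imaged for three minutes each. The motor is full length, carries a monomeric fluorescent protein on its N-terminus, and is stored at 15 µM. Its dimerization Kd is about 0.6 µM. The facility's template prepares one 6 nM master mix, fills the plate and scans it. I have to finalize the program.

I must have the arm dilute motor from the 15 µM stock separately for each well, immediately before that well is imaged.

My reason is that only dimers make sustained runs. At total chain concentration C, the equilibrium monomer concentration is M = (Kd/4)(√(1 + 8C/Kd) − 1), leaving nearly 90% of chains paired in storage and about 2% at 6 nM. Getting from one state to the other takes time. The template would leave the last well diluted for over an hour, possibly wasting most of its dimers.

It would be equally mistaken for me to take the 2% as proof that we need cargo or an engineered dimer. Affinity alone gives no lifetime, and borrowing an on-rate would only give me a guess. Even with many motors autoinhibited, the remainder can supply enough events.

My program will go as follows.

1. I will load the tagged motor onto the deck undiluted, in a chilled tube. The existing label is appropriate because it neither pairs up nor crowds the tail.
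2. The instrument will focus on a well already containing immobilized bundles at 30 °C.
3. The arm will make two consecutive fiftyfold dilutions, without pausing, into buffer with 50 mM KCl and 1 mM ATP, and dispense immediately.
4. The camera will record at 5–10 frames per second before the cycle restarts with new dilution tubes.

Before committing a plate, I will log time since mixing and score runs per actin length per minute in successive unbleached fields. An identical well will get an aged master mix, and lower activity there would support my explanation. I need this check because the dimer lifetime is unmeasured and a robot may be too slow. If the arm misses the productive period, I will pipette by hand.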